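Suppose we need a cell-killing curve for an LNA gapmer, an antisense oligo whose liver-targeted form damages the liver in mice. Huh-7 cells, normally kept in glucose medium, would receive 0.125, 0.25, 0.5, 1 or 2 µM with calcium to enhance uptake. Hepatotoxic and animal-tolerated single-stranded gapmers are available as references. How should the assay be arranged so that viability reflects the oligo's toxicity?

Run the series in glucose-free medium containing 10 mM galactose, 10% fetal bovine serum and 9 mM CaCl₂, alongside matched glucose medium, with both references in each.

At 72 hours, viability is V = (treated − blank)/(untreated − blank) within each medium. Injured cells that survive still contribute to V. For one mouse-hepatotoxic gapmer in calcium-dosed Huh-7 cells, survival is markedly higher in glucose, so 1 − V understates toxicity there. Because another sequence could differ, calculate V(tolerated) − V(toxic) at 2 µM. Use the galactose curve if that gap is wider, and otherwise keep glucose.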